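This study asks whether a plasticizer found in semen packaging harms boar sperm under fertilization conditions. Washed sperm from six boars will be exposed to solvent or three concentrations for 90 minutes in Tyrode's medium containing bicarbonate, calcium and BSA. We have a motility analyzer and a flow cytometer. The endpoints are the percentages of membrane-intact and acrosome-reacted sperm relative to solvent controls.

Samples will be stained, fixed and dispersed, in that order. In capacitating medium, swimming sperm clump and fall outside the single-cell gate. Live staining would make healthy controls look dead and reacted, and an immobilizing toxicant could appear beneficial. Dispersing before fixation would itself rupture membranes.

1. Score total motility separately.
2. Incubate one million sperm in 1 mL of Dulbecco's PBS with 1 µL of fixable red viability dye for 30 minutes, protected from light.
3. Add 145 µL of 16% paraformaldehyde, then wash.
4. Apply 200 µL of 1% Triton X-100 for 10 minutes, wash, and resuspend in 133 µL of Accumax.
5. Label with FITC-PSA (about 37.5 µg/mL, titrated) for 10 minutes, add 200 µL of Accumax, and acquire.

Weak viability staining will count as membrane-intact, and weak PSA staining as reacted.

Support for this procedure is limited and comes from stallions, so we will validate it in boars first. Microscopy must show single cells, and control membrane integrity must fall no more than about four points below motility.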